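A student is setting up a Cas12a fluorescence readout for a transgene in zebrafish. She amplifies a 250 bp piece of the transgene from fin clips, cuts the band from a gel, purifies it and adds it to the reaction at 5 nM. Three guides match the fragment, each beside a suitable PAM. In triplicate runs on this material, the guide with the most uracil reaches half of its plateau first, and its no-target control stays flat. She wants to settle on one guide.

**When can such a ranking mislead?**
It can mislead when abundant unrelated DNA delays the target search. Even with equal decoy counts, purine-rich, low-GC seeds (the first eight spacer bases) tend to be slowed least, and uracil-rich seeds most.

**Does that apply here?**
No. Her reactions receive a gel-purified amplicon, so the target makes up nearly all the DNA and there is almost nothing else to search.

**Which guide should she use?**
She should keep the fastest one, whatever its uracil content. She measured its speed under the conditions in which it will work.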